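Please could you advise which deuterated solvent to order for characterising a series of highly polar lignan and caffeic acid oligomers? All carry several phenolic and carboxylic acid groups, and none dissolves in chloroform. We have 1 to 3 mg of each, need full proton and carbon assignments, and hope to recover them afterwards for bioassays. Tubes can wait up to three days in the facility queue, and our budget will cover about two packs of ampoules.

I'd order methanol-d4. It usually dissolves these compounds well, gives sharp spectra and evaporates easily for bioassay recovery. Make the second pack DMSO-d6 for poorly soluble samples or when you need hydroxyl signals, bearing in mind that it is hard to remove and can broaden some C–H signals out of sight. If a salvianolic-type acid comes up short in DMSO-d6, add a few microlitres of borrowed D2O (sacrificing the hydroxyl signals) and recount, then run HSQC and HMBC warm if needed.

Use about 0.18 mL in 3 mm tubes if the facility accepts them, which stretches each ampoule, and assign carbons through HSQC and HMBC.

The main risk while queuing is methyl ester formation, so remove residual TFA or formic acid by freeze-drying from water first. Ask to keep tubes cold and dark, or dissolve on the day. Afterwards, evaporate under nitrogen, freeze-dry from water to remove exchangeable deuterium, and check by LC-MS before assaying.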